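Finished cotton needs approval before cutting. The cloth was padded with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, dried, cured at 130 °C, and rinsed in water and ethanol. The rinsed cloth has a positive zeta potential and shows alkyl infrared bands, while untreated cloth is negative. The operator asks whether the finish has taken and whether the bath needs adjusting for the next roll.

Accept the finish and keep the bath at pH 4. Acidic treatment can leave almost no silane when cellulose is washed before curing, probably because the silane has not yet condensed. That sequence calls for about a day of reaction near pH 8. This cloth, however, was dried and cured before its first rinse, so the silane had already had its chance to condense. The positive charge and alkyl bands after ethanol rinsing show that it stayed. Continue routine comparisons with untreated cloth, and record the finish as retained without claiming covalent grafting.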